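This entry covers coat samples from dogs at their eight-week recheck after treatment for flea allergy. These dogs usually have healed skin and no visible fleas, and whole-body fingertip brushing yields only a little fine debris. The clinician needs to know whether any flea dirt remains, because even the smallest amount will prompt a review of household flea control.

1. Remove hair and bloody crusts, then halve the dry debris, even if it looks clean. The same material cannot serve both tests.
2. Scatter half on white blotting paper, add three drops of water and allow ten minutes of drying. Never skip this step, because microscopy alone can miss nearly half of detectable positives, mainly the light ones. Spreading blood is probably easier to see than a fragment in oil.
3. Meanwhile, mount the remainder in liquid paraffin and scan the whole coverslip in rows at ×40 total magnification, with moderate light and a lowered condenser. Look for dark red, comma-shaped or round particles, since the only speck may be in this half.
4. Tap the paper from behind, because debris can hide reddish halos.
5. Report "present" for any halo or characteristic particle, since scarce dirt often shows in only one test. Reserve "not detected" for two negatives.
6. Check for bleeding skin if only the paper is positive, because any blood can stain it. The true error rates of these tests are unknown.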